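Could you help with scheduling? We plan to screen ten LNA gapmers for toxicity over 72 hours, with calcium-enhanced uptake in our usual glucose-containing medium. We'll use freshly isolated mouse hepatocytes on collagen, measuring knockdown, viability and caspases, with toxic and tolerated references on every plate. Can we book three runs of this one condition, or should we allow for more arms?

Poor uptake is what most people would fear, but your knockdown measurements will reveal that.

Relying on one well-fed condition made me pause, because cells can hide damage to machinery that they scarcely need. Hepatoma lines can respond weakly to toxic gapmers until galactose replaces glucose, probably because they otherwise live largely by glycolysis. That masking requires a glycolytic cell. Fresh hepatocytes already depend on mitochondrial respiration even with glucose present, so the demand is built into your assay.

Book the three runs in your usual medium, each from a separate isolation. Normalise to oligo-free wells on each plate, set thresholds from your references as usual, and treat the isolation as the unit of replication.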